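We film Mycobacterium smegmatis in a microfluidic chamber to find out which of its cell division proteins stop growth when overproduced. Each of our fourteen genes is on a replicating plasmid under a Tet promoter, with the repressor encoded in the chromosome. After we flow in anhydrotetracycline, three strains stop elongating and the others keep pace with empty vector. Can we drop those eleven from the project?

Keep them until you have tried them in a host without TetR. However precise your imaging, induced cells can remain partly repressed and make too little protein to stop growing. Raising the dose or weakening the repressor may not close that gap.

Transform all fourteen plasmids and empty vector into repressor-free cells, using equal DNA amounts. Check each preparation in your uninduced TetR host too. If colonies per microgram repeatedly fall below about 1% of empty vector only in the repressor-free host, add that gene to your inhibitors, whatever its movie showed.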